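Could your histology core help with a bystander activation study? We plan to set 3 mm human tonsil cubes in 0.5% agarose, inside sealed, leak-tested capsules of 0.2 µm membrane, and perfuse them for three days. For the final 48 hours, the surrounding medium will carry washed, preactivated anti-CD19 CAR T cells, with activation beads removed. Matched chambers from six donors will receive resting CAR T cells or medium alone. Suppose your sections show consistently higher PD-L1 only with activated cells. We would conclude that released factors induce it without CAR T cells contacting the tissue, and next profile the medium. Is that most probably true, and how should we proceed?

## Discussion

The conclusion depends first on whether CAR T cells could reach the tissue. Tonsil is rich in CD19-positive B cells, so entry would matter, but an intact 0.2 µm membrane excludes T cells, the capsules are sealed and leak-tested, and agarose adds further separation. Cytokines, by contrast, should cross both the membrane and dilute agarose well within 48 hours.

The next possibility is that something other than the cells' output supplies the stimulus. Bead removal and washing make carryover from activation small. Tonsil already expresses PD-L1, particularly in crypt epithelium and macrophages, and 3 mm cubes may develop hypoxic centers. However, baseline variation and culture stress also affect the matched controls, and would hardly favor one arm consistently across six donors. Activated cells consume more oxygen and glucose, but perfusion should limit that difference. Recognition of donor tissue as foreign would ordinarily require the contact that the capsule prevents.

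Small extracellular vesicles might cross the membrane, possibly carrying CAR or PD-L1. These are still released material, and passive delivery of enough PD-L1 to explain the staining is less plausible than induction. Preactivated T cells can continue secreting interferon gamma after washing, and this cytokine strongly induces PD-L1 in myeloid and epithelial cells on this timescale. Any relay through resident tonsil cells would also fit the proposed conclusion, which names no particular mediator.

The interpretation is therefore very probably correct, and the study can go ahead as planned. Sections from each donor's three conditions should be stained together and scored blind in comparable tissue compartments. Profiling the medium is the appropriate next step, with interferon gamma as the leading candidate.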